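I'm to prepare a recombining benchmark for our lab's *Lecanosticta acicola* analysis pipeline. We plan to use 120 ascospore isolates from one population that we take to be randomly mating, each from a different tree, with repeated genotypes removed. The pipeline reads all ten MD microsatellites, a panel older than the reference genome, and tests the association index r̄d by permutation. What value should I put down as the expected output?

The obvious concern is sampling one clone repeatedly, but separate trees and the removal of repeated genotypes take care of that.

I'm less sure about the columns. Ten assays have ten names, but nothing in their design guaranteed ten different targets. If one thing is recorded twice, the records will be correlated whatever the population is doing, and scrambling them separately creates a baseline that the real data can't be expected to match.

For me, that would mean markers on the same piece of chromosome passing through meiosis together. Ten markers make 45 pairs, so if they are equally variable, each fully redundant pair adds about 1/45 to r̄d. My benchmark could look partly clonal, and I might reject a good population or hunt for a software fault that isn't there.

The reference assembly shows two such overlaps: MD11 is contained in MD1, and MD6 shares sequence with MD10. I'd therefore expect roughly 0.04, or less if the redundancy is incomplete, though that is only a calculation. With at most eight independent loci available, I'll keep the cleaner marker from each pair plus the other six, rebuild the genotypes, and remove repeats afterwards. Then I'll run `ia` with 999 permutations. For that eight-marker input, I'll enter an expected r̄d near zero.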